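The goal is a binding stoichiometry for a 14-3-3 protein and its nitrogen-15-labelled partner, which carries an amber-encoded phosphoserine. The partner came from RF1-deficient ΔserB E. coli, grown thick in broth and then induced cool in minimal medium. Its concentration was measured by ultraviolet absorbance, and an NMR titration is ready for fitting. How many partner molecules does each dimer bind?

An immediate fit could overstate phosphopartner concentration up to tenfold. Without RF1, amber decoding produces phosphorylated chains, P, and misread chains, M. Absorbance counts both, so phosphopartner concentration equals measured concentration × P/(P + M). Estimate P and M from shifted and unshifted Phos-tag bands, using an unphosphorylated reference.

Dense, cool expression favours M. Therefore, remake the sample by diluting starter 1:100 into complete labelled medium, inducing at OD600 0.6–0.8 and expressing at 37°C. Expect a fraction around 0.8–0.9, but remeasure before fitting, because its generality across sites is uncertain.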